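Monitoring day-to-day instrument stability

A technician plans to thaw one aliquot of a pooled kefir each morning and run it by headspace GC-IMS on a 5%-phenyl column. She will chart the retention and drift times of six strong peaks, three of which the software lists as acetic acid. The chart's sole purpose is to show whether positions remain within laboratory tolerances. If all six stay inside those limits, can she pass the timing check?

She can. Names matter when a compound is being reported: on one setup, ethyl acetate and diacetyl can masquerade as acetic acid in kefir while the acid itself is missed. Laboratories differ in this, even with like columns, so anyone reporting the acid should first check all three standards and comparable assayed samples.

This chart asks only whether peaks return to the same places, which does not depend on their identity. She should keep preparation constant, plot both coordinates against the usual tolerances, and sign off the positions as stable.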